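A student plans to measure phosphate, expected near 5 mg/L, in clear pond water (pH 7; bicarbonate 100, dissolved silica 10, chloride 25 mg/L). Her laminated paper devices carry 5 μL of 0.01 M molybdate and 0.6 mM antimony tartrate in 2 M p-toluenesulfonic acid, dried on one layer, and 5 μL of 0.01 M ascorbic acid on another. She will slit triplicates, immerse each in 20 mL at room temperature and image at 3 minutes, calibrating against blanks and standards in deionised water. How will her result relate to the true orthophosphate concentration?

The device forms phosphomolybdate in acid and reduces it to a blue product, with antimony speeding the reaction. Calibration in deionised water will hold unless something in the pond adds colour or changes that chemistry.

Silicate is the obvious candidate, since it can also form a reducible heteropoly acid. Silica at 10 mg/L is about 0.17 mM, against about 0.05 mM for 5 mg/L phosphate, so it would need to give roughly 3% of phosphate's molar response to cause a 10% error. Conditions here work strongly against that. The 10 μmol of acid, redissolved in roughly 10 μL of absorbed sample, gives an acidity near 1 M, at which silicomolybdate forms poorly. Lamination largely keeps that acid in the paper, so it is not diluted through the whole 20 mL. Room temperature and a 3 minute reading further favour the fast phosphate reaction. Silicate interference becomes important with weaker acid, heating, long development or a much greater excess over phosphate, and none of these applies.

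Bicarbonate could in principle consume acid and make the samples behave differently from the standards. However, 100 mg/L is about 1.6 mM, so the absorbed sample brings in roughly 0.02 μmol, a fraction of a percent of the acid present. Chloride at 25 mg/L is far too dilute to matter, and clear water contributes little background colour.

Her result should therefore agree with the true orthophosphate concentration, near 5 mg/L, within the ordinary scatter of a paper device, roughly 10 to 20%, and with no appreciable bias from this water. The deionised water standards are suitable, provided that they are timed and imaged in the same way and expressed in the same units, either phosphate or phosphorus.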